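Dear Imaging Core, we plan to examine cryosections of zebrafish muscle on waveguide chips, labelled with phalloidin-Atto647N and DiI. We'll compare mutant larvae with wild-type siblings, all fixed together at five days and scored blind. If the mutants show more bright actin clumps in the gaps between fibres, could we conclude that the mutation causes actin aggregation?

Age and fixation differences would be the usual objection, but siblings processed together answer it. I am more concerned that two stains share the surface you image. Some combinations leave deposits there, and these shine strongly because the excitation is most intense at that surface.

Phalloidin does this with CellMask membrane dyes, giving dense spots that it doesn't give alone. As the cause is unknown, I can only suspect the same of DiI. But if mutant muscle has wider gaps, it exposes more chip, and you might count more deposits and call them aggregates.

Before concluding anything, compare phalloidin alone with phalloidin plus DiI on adjacent sections of both genotypes, using separate chips and the same settings. Real aggregates should survive the omission of DiI, and the waveguide beyond the tissue should be clean. Don't just swap fluorophores, since with CellMask the pairing affects Atto565 as well. Base your comparison on the phalloidin-only sections. Keep DiI on its own chips, which it does bind, and illuminate through the waveguide until that background plateaus before taking membrane images.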